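Simulated surface fluorine exposure is meant to predict how much aluminum monofluoride forms when aluminum strikes an ionic liquid. I read that scaling from one salt family, bistriflimides, greatly overpredicts the yield from another, triflates, probably because of competing reactions or product loss.

My other reading concerned antibodies delivered to macaques by gene therapy. HIV antibodies often provoke rejection, possibly because they are heavily mutated, yet a partly mouse antibody can keep working for months. Both forecasts mistake one group's habits for a law.

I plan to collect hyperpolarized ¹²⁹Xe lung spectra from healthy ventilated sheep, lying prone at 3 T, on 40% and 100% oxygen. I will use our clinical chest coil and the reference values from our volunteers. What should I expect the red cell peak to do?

I too am forecasting for one group from another, which tends to hide their differences. Human blood is my bistriflimide or my HIV antibody, and sheep are the newcomer. I would predict a peak near 218 ppm that stays still once hemoglobin is saturated, and might dismiss real movement as drift.

Pigs give me reason to doubt that. Their shift falls as oxygenation rises, opposite to humans, and apparently drops about 2 ppm between these settings despite saturation, while the membrane peak holds still. For sheep this is only a suspicion, and I cannot borrow either sign or size.

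I will pilot several oxygen levels at fixed inflation, allowing 20 minutes each and returning to baseline. Then I will plot the shift, and its separation from the membrane peak, against measured arterial oxygen pressure.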